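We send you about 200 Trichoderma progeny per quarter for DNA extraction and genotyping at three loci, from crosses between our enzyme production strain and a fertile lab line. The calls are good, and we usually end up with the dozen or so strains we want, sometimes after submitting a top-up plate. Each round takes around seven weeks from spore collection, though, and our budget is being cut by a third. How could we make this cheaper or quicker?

The best saving is to genotype in stages, testing the second and third loci only in progeny that pass the previous one. If each locus segregates 1:1, 200 progeny need about 350 assays instead of 600. Start with the locus where your wanted allele is rarest in your past calls. That cuts assays by about 40%, but extraction costs stay the same and staging adds a few days, so it may not save a third by itself.

To reduce extractions too, screen before submitting. If any wanted allele gives drug resistance or a clear plate phenotype, selecting for it roughly halves the samples. Otherwise, try the first locus yourselves by PCR on a crude lysate of young mycelium, taken before it turns green. Compare about 24 known samples with our calls before relying on it.

For speed, if you currently purify everything before submission, reverse the order. Pick well-separated germlings, sample their first growth, and single-spore only the keepers, retesting those afterwards. That could save one to two weeks. Also pick about 100 spares at the outset and hold them at 4°C, so a top-up needs no new round of plating.

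It is worth looking through your past calls as well. Three unlinked loci segregating 1:1 should give about 25 matches per 200, so if a dozen is all you find, half the expected yield is missing. An excess of just one parent's full genotype suggests conidial carryover, which collecting ascospores on fresh lids reduces. An excess of both parental combinations at two loci suggests linkage, while one scarce allele suggests poor viability or slow germination, so include late colonies. If your production strain was mutagenized, an allele may stay scarce however you pick, possibly because rearrangements or harmful mutations kill some spores. So size each round from the match rate in unselected progeny of the same parents. To be fairly sure of twelve, allow about 145 progeny if you get 25 per 200, or about 300, spares included, if you get a dozen.

Next quarter, I would combine early sampling with staged testing. If turnaround matters most, ask us to compare that with a single multiplex assay on crude lysates, which avoids the staging delay but needs validating first.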